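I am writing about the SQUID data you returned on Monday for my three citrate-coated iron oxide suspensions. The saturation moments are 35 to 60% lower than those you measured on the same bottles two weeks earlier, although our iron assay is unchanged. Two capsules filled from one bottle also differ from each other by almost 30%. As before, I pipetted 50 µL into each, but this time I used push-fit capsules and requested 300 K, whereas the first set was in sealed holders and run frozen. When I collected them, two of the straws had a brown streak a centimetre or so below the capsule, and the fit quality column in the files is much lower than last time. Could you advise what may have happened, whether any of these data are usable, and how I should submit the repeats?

The push-fit capsules almost certainly leaked. At 300 K the suspension is liquid, and evacuating the chamber can force it through the joint. Material displaced by a centimetre distorts the response that the software fits as a single centred dipole, explaining the low moments, poor fits and disagreeing duplicates. Magnetization is also lower at 300 K, typically by 10 to 20% relative to very low temperatures, but that cannot explain the scatter.

I would not use any of the absolute moments, even from clean straws, or try to correct them. Normalized curves with good fits may serve as a qualitative guide. Your first dataset stands, and nothing here suggests that the suspensions have deteriorated.

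Please submit duplicates in the original sealed holders, with 50 µL weighed into each and minimal headspace, plus a water blank. Test the seals by weighing before and after a brief evacuation. Request the original temperature and sequence, with freezing in zero field before centring, and have the first raw scan checked before continuing. If you need saturation values at 300 K, dry a known aliquot into a small cotton plug and secure it in a capsule.

Please also report the streaks to the instrument operator now and keep the straws, as the chamber and rod may need cleaning and a background check.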